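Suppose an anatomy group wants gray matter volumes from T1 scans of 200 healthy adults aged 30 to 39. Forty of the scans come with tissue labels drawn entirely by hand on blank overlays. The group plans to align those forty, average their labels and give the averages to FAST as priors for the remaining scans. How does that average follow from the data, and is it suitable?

Average the aligned hand labels as planned. Let L(i,t,v) be 1 when person i has tissue t at voxel v, and 0 otherwise. Its expectation is the probability of that label, so the prior is estimated by P(t,v) = Σᵢ L(i,t,v)/40.

Averaging shrinks independent errors but preserves shared ones. That causes trouble when the inputs are MNI-seeded FAST segmentations, whose error partly passes into the priors. These labels began on blank overlays, so there is no seeding error to inherit. Register the averages to each remaining scan and segment with `-A`, `-a` and `-P`.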